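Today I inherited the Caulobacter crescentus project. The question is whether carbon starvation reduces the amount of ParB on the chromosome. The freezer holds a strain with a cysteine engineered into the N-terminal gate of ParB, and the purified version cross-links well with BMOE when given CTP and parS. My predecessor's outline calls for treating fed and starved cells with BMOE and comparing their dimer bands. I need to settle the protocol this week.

Those bands would tell me about conformation. In Bacillus subtilis, hydrolyzing ParB barely cross-links at the gate despite strong localization, apparently because much of it is open, and hydrolysis-blocked E78Q closes largely without parS. Caulobacter may differ and needs its own test, but clean results with purified protein cannot settle that. I will leave hydrolysis intact and compare fed and starved cells by anti-ParB ChIP-qPCR, measuring recovery over input at parS, its flanks and a distant locus. A parS-binding-defective control can establish background, and the fraction of fluorescent ParB in foci will provide my check.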